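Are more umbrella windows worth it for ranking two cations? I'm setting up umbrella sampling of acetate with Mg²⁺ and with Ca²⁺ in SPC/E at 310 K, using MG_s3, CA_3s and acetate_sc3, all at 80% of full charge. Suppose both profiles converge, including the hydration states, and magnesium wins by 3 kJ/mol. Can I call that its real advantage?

No. That model underbinds calcium, giving magnesium a spurious advantage of about that size. The error belongs to the force field, so extra windows or a different sampler will reproduce it.

Convert each profile to a standard binding free energy, correct for ionic strength, and compare each ion and their difference with experiment, counting bound states as the experiment does. For your parameters, 0.85 in the calcium system and 0.8 in the magnesium system bring both into range, although other models need their own check. Rerun the calcium windows at 0.85 before ranking the ions.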